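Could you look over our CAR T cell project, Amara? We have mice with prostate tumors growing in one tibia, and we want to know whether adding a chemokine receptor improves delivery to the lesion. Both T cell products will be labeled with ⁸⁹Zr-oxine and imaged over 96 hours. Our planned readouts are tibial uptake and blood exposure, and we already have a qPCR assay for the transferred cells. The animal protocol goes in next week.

Add deferoxamine to that protocol. T cells that die release zirconium into blood and then bone, so the product that survives worse could appear to home better. Killed-cell controls would flag this without fixing it.

Give both groups 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily through hour 96, alternating legs. Timing matters most, because leakage never stops and zirconium is hard to dislodge from bone. Oral deferoxamine absorbs poorly, and deferiprone is preferable for ⁶⁸Ga but weaker here.

Keep unchelated mice for each product to estimate removable background, expecting little separation in the first few hours. Measure what remains using free ⁸⁹Zr with and without chelator. Live cells apparently resist stripping, but confirm this over long incubations against buffer and detergent-lysed controls.

Convert blood qPCR to %ID/g as 100 × cells per gram ÷ cells injected, and look for a ratio of curve areas near one. At necropsy, count marrow and bone separately. Engulfed debris can still contribute signal.

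Supporting evidence is limited, so pilot tolerability, check kidney function, and confirm that iron depletion does not alter your tumors or T cells.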